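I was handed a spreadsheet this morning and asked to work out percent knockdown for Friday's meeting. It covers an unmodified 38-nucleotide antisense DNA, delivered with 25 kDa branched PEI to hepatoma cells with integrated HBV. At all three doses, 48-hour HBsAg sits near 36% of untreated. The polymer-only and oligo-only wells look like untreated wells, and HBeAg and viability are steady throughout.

Subtraction gives 64%, but I can't assign that to the sequence. No well contains PEI together with an irrelevant 38-mer, and that combination can take away about half the HBsAg by itself. It would also explain the clean single-component wells, the steady HBeAg and the flat dose response. Borrowing a plasmid as filler won't help, since plasmid complexes lack the effect.

I need a new plate with a non-targeting, single-stranded, unmodified 38-mer beside the antisense at each dose, using the same PEI-to-DNA mass ratio. I'll compute 1 − antisense/control. If the control came out at 45%, that would be 1 − 36/45, or just 20%. I can't simply plug in 45%, because the expected size has little evidence behind it. I'm also assuming the effects multiply, so I'll plot both against untreated.

I'll collect RNA to see whether the transcript drops below the control level. I'll also try a second carrier, checking uptake with a fluorescent oligo. If only HBsAg falls, and only with PEI, the complex is the likely cause. On Friday I'll say that specific knockdown is still undetermined.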